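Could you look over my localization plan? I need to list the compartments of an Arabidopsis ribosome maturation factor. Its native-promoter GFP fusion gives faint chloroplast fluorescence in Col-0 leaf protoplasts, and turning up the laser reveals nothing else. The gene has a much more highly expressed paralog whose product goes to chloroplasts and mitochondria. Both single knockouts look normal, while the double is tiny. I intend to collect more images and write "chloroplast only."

A scarce protein can stay invisible in one of its compartments while an abundant, redundant paralog is present, even with more sensitive imaging. More Col-0 images therefore cannot exclude mitochondria.

Transfect your existing fusion into verified paralog-knockout and Col-0 protoplasts side by side. Image both with a mitochondrial dye, using identical settings chosen for faint signal. As a second test, express a UBIQUITIN10-driven fusion in Col-0. Mitochondrial GFP in both tests supports targeting, whereas signal only after overexpression could be mistargeting. Report each location with the conditions that revealed it.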